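A spider systematist would naturally write off the RNA in specimens shelved for years in strong ethanol. I read that it can still supply thousands of gene sequences, probably because dehydration slows breakdown, and because overlapping fragments suffice.

Similarly, dissolving tissue membranes with collagenase ought to hide collagen IV from a mass spectrometer, since ordinary searches miss the resulting pieces. It remains a leading signal, probably thanks to end domains that resist the enzyme.

Both measurements get by on a durable remnant.

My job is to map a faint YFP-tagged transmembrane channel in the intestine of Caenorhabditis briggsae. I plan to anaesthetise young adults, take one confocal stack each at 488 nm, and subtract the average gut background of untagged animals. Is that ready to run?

My remnant could be the membrane-bound YFP. By assuming it needs a living worm, I accept patchy background that could conceal weak sites.

In C. elegans, brief 95°C water fixation nearly eliminates gut autofluorescence, for unknown reasons, and generally spares membrane-anchored reporters. Soluble, peripheral membrane, nuclear interior and mitochondrial ones fare badly, and the lumen rounds up. For briggsae this is only a suspicion, so I need a pilot first.

I'll give rinsed worms about 1 ml of 95°C water for a few seconds to a minute, then cool them and image beside live siblings at identical settings. I'll switch only if untagged guts darken and the channel keeps its pattern and brightness.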